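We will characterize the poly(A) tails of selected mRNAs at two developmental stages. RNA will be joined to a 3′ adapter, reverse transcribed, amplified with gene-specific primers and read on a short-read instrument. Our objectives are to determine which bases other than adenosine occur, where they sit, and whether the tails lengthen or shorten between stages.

All reads from one library inherit the same preparation biases, so their agreement cannot validate a tail's composition. In sea anemone c-mos and cyclin, amplicons show far more uridine at the first tail position than other methods do, and the amplicon workflow is the likeliest source of the gap. We will check for a similar gap in our targets.

For each stage, we will obtain independent ribodepleted RNA-seq made without adapter-anchored, gene-specific PCR, seeking at least a few dozen junction-spanning reads per transcript. That depth resolves large differences, such as nearly half against a few percent.

Amplicon tails will be defined as the bases between UTR and adapter in merged reads, with boundaries verified against the genome. In both datasets, a base's frequency will be its count at a position divided by the tails reaching that position. Neither dataset will serve as ground truth.

For length trends, we will process the stages in parallel and check the direction on a gel. For composition, we will interpret only features whose presence, location and approximate frequency agree, and list the rest as unresolved.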